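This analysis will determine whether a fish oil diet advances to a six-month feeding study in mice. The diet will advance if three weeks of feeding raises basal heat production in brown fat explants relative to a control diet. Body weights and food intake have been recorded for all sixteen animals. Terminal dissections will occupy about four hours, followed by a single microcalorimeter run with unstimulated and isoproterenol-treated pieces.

**Eligible samples.** The decision will use only explants immersed immediately in 37 °C high-glucose DMEM containing stabilized glutamine, HEPES and 1% bovine serum albumin, and held for six hours or less. Diets will alternate in dissection order. Chilled pieces will be excluded. Although ice seems protective, it can remove around half the signal on which this decision rests, and neither mitochondrial preservation buffer nor brief rewarming prevents the error.

**Outcome.** After about 45 minutes of equilibration, we will calculate blank-subtracted heat per gram over a common window preceding any plateau. Unstimulated pieces will be averaged within each mouse.

**Baseline check.** Support for warm holding is limited, so additional control mice will be dissected just before loading. We will report the ratio of early control tissue to this fresh tissue, with its confidence interval. Isoproterenol response will not qualify a sample, since chilling spares stimulated heat and inflates fold stimulation.

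**Decision.** The diet advances if the 95% interval for its basal increase lies above zero and the baseline check excludes holding losses of comparable size.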